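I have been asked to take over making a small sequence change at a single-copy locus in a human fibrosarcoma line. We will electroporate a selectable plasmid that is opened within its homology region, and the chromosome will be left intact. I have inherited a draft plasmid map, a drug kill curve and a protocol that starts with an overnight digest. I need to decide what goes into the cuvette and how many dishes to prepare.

The digest is the first thing to reconsider. I want free ends, but the DNA has to survive delivery. In this setting, pre-cut donor can give about a third as many colonies as circular donor cleaved inside the cell, and possibly no targeted clones. Degradation is a plausible, unproven reason. The evidence covers one line, locus and protocol, so I will check it here.

1. I will put an I-SceI site about 1 kb from the edit, with homology on both sides. Edits within a few hundred bases are usually lost, although the best spacing is uncertain.

2. I will electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. A few micrograms of I-SceI messenger RNA would also serve and would avoid integration of the expression plasmid.

3. My pilot will include pre-cut donor and uncut donor without nuclease. I will equalize total DNA with empty vector, since extra DNA could itself explain an advantage.

4. I will select at several densities and plate about 500 cells per condition without drug to measure plating efficiency. Integration frequency equals resistant colonies / (cells plated × plating efficiency).

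5. I will calculate dishes as edited clones wanted / (integration frequency × viable cells per dish × targeted fraction × retention fraction). Assuming a frequency of 0.001, 100,000 viable cells per dish, one targeted colony per thousand and two thirds retention, I need about 15 dishes per edited clone. Targeting could be severalfold higher or lower. Any pre-cut arm gets three times the cells until I have pilot counts.

6. I will amplify both junctions, confirm loss of the unmodified product and sequence the edit. One junction is insufficient, because a donor can copy flanking sequence and then integrate elsewhere.

7. Correct targeting leaves a duplication, so I will counterselect for backbone loss and sequence again.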